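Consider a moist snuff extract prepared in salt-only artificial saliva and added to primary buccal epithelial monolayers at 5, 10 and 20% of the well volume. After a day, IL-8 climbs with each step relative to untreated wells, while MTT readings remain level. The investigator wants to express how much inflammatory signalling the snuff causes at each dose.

Each addition delivers a snuff dose d and a saliva fraction s. Write the resulting IL-8 as Y(d,s). The usual fold change factors exactly:

Y(d,s)/Y(0,0) = [Y(d,s)/Y(0,s)] × [Y(0,s)/Y(0,0)].

The first factor is the product effect, and the second is the vehicle effect, V. The usual ratio describes snuff only when V is near one. Yet 5–20% protein-free saliva can drive V dose-dependently to around 15 in fully viable monolayers. Because d and s rose together, inactive snuff could produce this curve.

It follows that s must be held constant by topping up with blank saliva, and each extract divided by that matched blank.

Division cannot recover a response masked by high background, so V must also stay near one. Measure it at 1, 2.5, 5, 10 and 20%, and keep the highest fraction within a preset tolerance based on control variability. Failing that, extract in medium or change models, as three-dimensional tissues seem to lack a consistent IL-8 rise.

Finally, V depends on recipe, cytokine and model, and its size is thinly documented. Measure it for each combination, in several donors, before choosing one.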